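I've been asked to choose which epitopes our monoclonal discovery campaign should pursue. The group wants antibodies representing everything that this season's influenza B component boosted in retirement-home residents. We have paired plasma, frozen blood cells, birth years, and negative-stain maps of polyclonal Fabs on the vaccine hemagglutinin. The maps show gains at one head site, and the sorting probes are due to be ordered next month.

Any site left off my list will be left out of the campaign, so I need to know what these maps could miss. The residents have decades of influenza B memory. Avidity lets a vaccine recall B cells that bind it poorly, but their monovalent Fabs may detach during purification. Those Fabs could still be visible on a strain like the one that primed them. I'll extend the maps before ordering probes.

1. I'll use birth years to choose older strains, including an early isolate and one from the residents' middle age, and express their hemagglutinin ectodomains as trimers alongside the vaccine's.

2. I'll pair each bleed with each trimer separately, since stain won't distinguish strains. The pre-vaccination sample on the old trimers is indispensable, or I could spend the campaign on antibodies that the shot never touched.

3. Each reaction gets about 500 µg of Fab/Fc digest and 10 µg of trimer for 16–20 hours at room temperature. After size exclusion, I'll stain at about 20 µg/mL with the same short delay.

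4. I'll collect 100,000–400,000 particles apiece, judge occupancy from side views, and resolve adjacent sites by 3D classification. These counts depend on affinity too, so I won't treat them as titers.

5. My target list will contain every site that emerges or grows between bleeds on any one trimer.

6. I'll check targets found only on old trimers by competition with paired plasma, and include those trimers among the probes. Once we have a matching monoclonal, I'll measure its Fab kinetics on old and vaccine antigens. Weaker but real vaccine binding would support recall. To see that complex, I'll incubate a threefold molar excess of Fab with antigen for an hour and omit the column.

The evidence for such misses is slight, so I'll try several residents first and keep only the older trimers that contribute targets.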